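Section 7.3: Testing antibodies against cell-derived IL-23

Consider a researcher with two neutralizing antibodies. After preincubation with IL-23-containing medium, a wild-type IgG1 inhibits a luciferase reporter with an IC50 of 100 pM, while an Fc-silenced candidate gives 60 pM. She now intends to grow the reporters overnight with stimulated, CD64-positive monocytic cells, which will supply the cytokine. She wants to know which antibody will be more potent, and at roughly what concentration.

The cytokine will now be released continuously beside its target cells, so neither antibody gets a head start. This appears to cost about tenfold in potency. Wild-type IgG1 recovers the loss by anchoring to CD64 on the producers, but should not be expected to beat its preincubation value.

Carrying over the original ranking therefore misleads. Multiply the wild-type IC50 by one and the silenced IC50 by 5-20, giving about 100 pM and 300-1,200 pM. Support for these factors is limited, so confirm them by titrating both antibodies in both formats.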